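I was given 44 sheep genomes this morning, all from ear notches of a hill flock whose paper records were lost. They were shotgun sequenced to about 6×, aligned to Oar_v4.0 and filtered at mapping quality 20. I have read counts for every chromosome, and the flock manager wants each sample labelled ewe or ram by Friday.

I'll divide X reads per base by each autosome's reads per base. The 26 ratios average to Rx, with SE = SD/√26.

I can't borrow the human female cutoff of 0.80. On this assembly ewes sit near 0.74 and rams near 0.42, even at good depth, so typical ewes would go unassigned.

I'll plot everyone, confirm two clusters and put my cutoffs in the gap, starting with XX for Rx − 1.96 × SE > 0.65 and XY for Rx + 1.96 × SE < 0.50. The rest stay undetermined. Those limits are provisional, so my plot must support them.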